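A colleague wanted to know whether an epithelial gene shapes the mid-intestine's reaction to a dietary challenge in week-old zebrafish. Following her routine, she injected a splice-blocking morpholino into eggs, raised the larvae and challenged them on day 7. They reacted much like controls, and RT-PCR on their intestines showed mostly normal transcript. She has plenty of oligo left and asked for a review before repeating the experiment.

Put the same morpholino in the fish water, starting a day before the challenge. The injected dose had largely worn off, so the first attempt says little about the gene. Gavage or a cell-penetrating conjugate would add needless work, because specialized mid-intestinal enterocytes drink in luminal fluid, and enough ordinary oligo gets beyond their endosomes to act.

1. Prepare 20 µM morpholino, which is 20 nmol per millilitre, and a matched control bath for siblings.
2. Immerse larvae at 6 days post fertilization for 24 hours, then challenge them with the oligo still present throughout. Allow about 48 hours for a stable protein.
3. Locate uptake with fluorescein-tagged oligo. It should match the segment stained histochemically after two hours in 10 mg/ml horseradish peroxidase. By flow cytometry, it should appear in cytokeratin-positive epithelium and be absent from macrophages and neutrophils.
4. Pool 50–100 dissected intestines, sort the fluorescein-positive cells, and compare them with tagged-control cells by quantitative RT-PCR. This matters because unaffected tissue can hide a real knockdown. For a translation blocker, measure protein instead.
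5. As a positive control, bathe GFP-expressing larvae in anti-GFP morpholino for 48 hours, leaving it untagged so that fluorescein cannot mask the partial dimming. Calculate corrected fluorescence as integrated density − (area × mean background).
6. Confirm any phenotype with an independent oligo and a concentration series that includes 20 µM. Check intake and transit using food containing fluorescent microspheres.

Expect partial knockdown, and score cell-autonomous effects within the uptake segment. Do not assume any effect in the anterior intestine or other organs. Support for the method is narrow, and neither other ages nor persistence after washout are established, so these checks matter. If the response is still normal, residual protein may explain it, and complete loss will require a genetic approach.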